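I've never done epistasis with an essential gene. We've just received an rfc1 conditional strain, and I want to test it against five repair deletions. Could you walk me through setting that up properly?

The approach is to find a condition where Rfc1 only partly works, then ask whether each double grows differently from what its two singles predict. I'm assuming budding yeast.

1. Freeze the strain and check the allele, since several classic rfc1 (cdc44) alleles are cold sensitive. Spot it beside wild type across a temperature range, or an inducer range for a degron, to find permissive and intermediate conditions.
2. Cross it to each deletion in the same background, keeping everything permissive.
3. Dissect about twenty tetrads per cross. A quarter of spores should be doubles if the genes are unlinked. Consistently missing doubles suggest synthetic lethality, even with a rare survivor, which may carry a suppressor. You can confirm lethality by covering with RFC1 on a URA3 plasmid and testing on 5-FOA.
4. Freeze three independent doubles with sibling controls, since suppressors arise readily.
5. Spot fivefold dilutions of log cultures from OD600 0.2, with wild type, both singles and the double on every plate. Use the permissive and two intermediate conditions, optionally adding 0.005 to 0.01% MMS.
6. Measure growth rates relative to wild type and multiply the singles. If they are 0.7 and 0.9, expect 0.63 for the double.

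Worse growth than predicted suggests that the repair pathway helps cells survive the rfc1 defect. A double no worse than the sicker single is consistent with a shared pathway, but a partial allele can't prove it. If a double outgrows the rfc1 single, first blot both for Rfc1 under restrictive conditions. An unstable protein may simply have been restored, and even independent isolates can each acquire a suppressor. Then backcross and add the deleted gene back to check that the rescue depends on the deletion.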